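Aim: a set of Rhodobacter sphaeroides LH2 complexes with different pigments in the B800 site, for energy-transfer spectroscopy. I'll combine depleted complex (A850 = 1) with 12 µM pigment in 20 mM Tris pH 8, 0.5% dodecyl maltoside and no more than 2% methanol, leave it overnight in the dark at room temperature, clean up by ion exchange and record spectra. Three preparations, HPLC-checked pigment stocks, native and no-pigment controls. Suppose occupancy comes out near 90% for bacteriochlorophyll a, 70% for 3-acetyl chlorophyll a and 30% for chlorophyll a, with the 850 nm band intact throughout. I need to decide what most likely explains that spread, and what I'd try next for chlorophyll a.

The spread most likely reflects different affinities for the B800 pocket. For chlorophyll a, I'll raise the pigment-to-detergent ratio next.

The order fits the structures. Bacteriochlorophyll a has the native ring and a 3-acetyl group that hydrogen bonds to β-Arg30. The 3-acetyl chlorophyll keeps that contact but has a chlorin ring, while chlorophyll a also loses the contact because it has a vinyl group there. The intact 850 nm band argues against general damage.

Could delivery from micelles simply be unfinished? That would require exchange to take many hours and to differ severalfold among pigments of similar size with the same phytyl tail. At 0.5%, dodecyl maltoside is far above its critical micelle concentration and should keep all three dispersed, with insertion expected over roughly minutes to a few hours. The 90% loading with bacteriochlorophyll a shows that delivery works in this mixture. Overnight should be ample, so a longer incubation is unlikely to help.

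An A850 of 1 corresponds to roughly 3 µM sites, so pigment is already in about fourfold excess. Simple binding gives rough apparent dissociation constants of 1, 4 and 25 µM, respectively. At the same detergent concentration, that predicts about 65% chlorophyll a occupancy at 50 µM and 80% at 100 µM.

I'll titrate 25, 50 and 100 µM chlorophyll a, using a more concentrated stock to keep methanol within 2%, with the same incubation and clean-up.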